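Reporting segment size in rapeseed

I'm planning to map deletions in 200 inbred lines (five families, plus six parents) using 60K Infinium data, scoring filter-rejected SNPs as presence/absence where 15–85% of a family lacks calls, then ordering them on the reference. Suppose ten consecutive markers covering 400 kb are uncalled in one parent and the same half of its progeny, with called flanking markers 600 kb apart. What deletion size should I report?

A missing call can reflect array failure even when the DNA is present. However, poor DNA would cause failures across the genome, and a bad probe would fail regardless of parentage. Probe-site mismatches are inherited, but are unlikely to silence ten consecutive assays. Joint failure in one parent and the same half of its progeny fits an absent segment segregating 1:1, comfortably within the 15–85% window.

Rapeseed's similar A and C subgenomes raise another possibility: a flanking probe could give a call from the homoeologous copy despite lying inside the deletion. This would extend the upper limit, but ten uninterrupted failures suggest that such cross-hybridisation is not prevalent locally. Normal flanking intensities and cluster positions in the deletion carriers would confirm this from the existing data.

Each breakpoint therefore lies between the outermost missing marker and the next called one. Report a deletion of at least 400 kb and at most about 600 kb in reference coordinates, giving the positions of both marker pairs. If a table requires one number, use 400 kb and label it as the minimum span.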